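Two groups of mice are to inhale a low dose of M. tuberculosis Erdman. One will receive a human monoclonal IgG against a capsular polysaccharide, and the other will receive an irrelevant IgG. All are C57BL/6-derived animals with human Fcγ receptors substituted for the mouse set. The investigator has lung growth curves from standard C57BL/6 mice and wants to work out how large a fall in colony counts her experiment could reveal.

Let C be the control burden and L the detection limit, both in log10 units. The largest measurable reduction is C − L.

Wild-type curves can overstate C, because untreated humanized mice may lag at two weeks before catching up by four. Waiting therefore widens C − L.

However, anti-human IgG responses emerge around weeks four to five, and injected antibody decays meanwhile.

Together, these constraints suggest harvesting near day 21, with 50 μg given intraperitoneally on days −1 and 10. Evidence for that date is limited, so she should verify C in her own colony.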